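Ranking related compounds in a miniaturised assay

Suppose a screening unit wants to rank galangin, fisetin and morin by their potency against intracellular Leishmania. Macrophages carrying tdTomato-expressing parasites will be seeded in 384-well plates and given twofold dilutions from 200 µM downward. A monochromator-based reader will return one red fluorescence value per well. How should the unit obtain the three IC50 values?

Most people would first fit curves to the well readings. However, these three flavonol aglycones raise plate-reader background at tens of micromolar, even with a red reporter. The dose response vanishes, and an active compound can rank as inactive. Limited evidence indicates that washing and blank subtraction both fail to correct it.

Build the ranking on microscopy. Treat infected macrophages on chamber slides for 48 hours beside untreated infected controls, stain with Diff-Quik, and count amastigotes in 200–500 macrophages per culture. Multiply the percentage infected by amastigotes per infected cell to obtain an infection index. Inhibition is 100 × (1 − treated index/control index). Fit the IC50 by nonlinear regression, or report it as above the top dose if inhibition never reaches half. Measure macrophage toxicity over the same period and give CC50/IC50.

The interference is known for L. amazonensis in RAW 264.7 cells on a filter-based reader, so check the monochromator instrument using identically handled uninfected macrophages given compound or vehicle. Accept fluorescence only at doses that add no appreciable signal relative to the parasites, and rank the compounds by their counts.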